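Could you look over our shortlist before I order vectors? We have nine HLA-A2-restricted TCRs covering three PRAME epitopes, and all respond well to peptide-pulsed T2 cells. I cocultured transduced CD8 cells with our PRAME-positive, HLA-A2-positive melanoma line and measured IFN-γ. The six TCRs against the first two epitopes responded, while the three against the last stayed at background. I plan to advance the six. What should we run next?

Retest the other three first, on targets that differ in both PRAME level and cell background. Your melanoma may display too little of their epitope for TCRs of modest avidity, or process it poorly. Pulsing skips processing, and the six responders vouch only for their own epitopes.

1. Express full-length PRAME strongly in your melanoma and in an unrelated HLA-A2-positive line. Include the original melanoma and PRAME-negative versions of both backgrounds, using knockouts where needed.
2. Titrate TCR-positive effectors against targets from 1:1 to 1:50, measuring IFN-γ and viability.
3. Accept a target for an epitope once any TCR against that epitope responds antigen-specifically. Remove TCRs that fail on accepted targets without responding elsewhere, and any that attack PRAME-negative cells.
4. Rank within each epitope, then confirm finalists on tumour cells with native PRAME levels.

This precaution rests on limited hepatitis B evidence, so use your panel to check it. Rescue by extra PRAME implicates antigen supply, while a difference between lines at similar PRAME and HLA levels implicates background.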